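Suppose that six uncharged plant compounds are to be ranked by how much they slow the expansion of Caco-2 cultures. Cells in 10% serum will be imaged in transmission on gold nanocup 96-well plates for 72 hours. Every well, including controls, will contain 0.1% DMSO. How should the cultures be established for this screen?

Solvent effects are the usual concern, but equal DMSO throughout means that solvent alone cannot explain a difference between wells. More important is that the instrument reports only material very close to its surface. In any assay of this kind, poor contact shrinks the control signal, and with it the range in which a decrease can be seen. Here, sparse or poorly spread control cells would put little material against the gold, and a moderate inhibitor could be scored as inactive.

Serum proteins on bare gold do not necessarily provide the best footing. For Caco-2, a film of polyethyleneimine (PEI) can give firmer attachment and more signal than bare gold, poly-L-lysine or collagen IV. Findings vary between laboratories, so confirm the advantage with untreated cells before screening.

Incubate sample and blank wells with 50 µL of sterile 100 µg/mL PEI for two hours at 37°C, and wash twice with sterile water to remove toxic unbound polymer. Record baselines in the matching warm media. Whether PEI hides effects on attachment is unknown, so keep a few uncoated wells for each compound. Seed 20,000 cells in 100 µL, which can give a stable signal where 10,000 gives a patchy one.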